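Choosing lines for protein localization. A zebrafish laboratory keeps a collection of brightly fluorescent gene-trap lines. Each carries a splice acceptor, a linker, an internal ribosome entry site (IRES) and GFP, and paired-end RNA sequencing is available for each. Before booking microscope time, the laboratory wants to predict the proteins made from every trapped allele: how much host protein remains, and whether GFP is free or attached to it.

The usual approach joins the upstream host exon to the designed acceptor on paper and translates the result. This assumes the IRES survives splicing. A cryptic acceptor just before GFP can remove both linker and IRES while the fish still glow, so a predicted free reporter may really be a fusion.

Reconstruct each transcript from the GFP coding sequence, which any message producing fluorescence must contain.

1. Search reads in both orientations for GFP's first bases, using enough to exclude genomic matches. Require the mate to match GFP.
2. Follow each read upstream until it stops matching the cassette.
3. Trim the cassette bases and map the remainder.
4. Check that the junction follows a cassette AG and coincides with a host donor. Confirm the insertion's position and orientation by genomic PCR.

Now translate the observed sequence. Without the IRES, an upstream host start codon in frame with GFP, with no intervening stop, predicts a fusion. An untranslated host exon can leave GFP using its own start.

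Evidence for this bypass is narrow, so let your own junction reads decide.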